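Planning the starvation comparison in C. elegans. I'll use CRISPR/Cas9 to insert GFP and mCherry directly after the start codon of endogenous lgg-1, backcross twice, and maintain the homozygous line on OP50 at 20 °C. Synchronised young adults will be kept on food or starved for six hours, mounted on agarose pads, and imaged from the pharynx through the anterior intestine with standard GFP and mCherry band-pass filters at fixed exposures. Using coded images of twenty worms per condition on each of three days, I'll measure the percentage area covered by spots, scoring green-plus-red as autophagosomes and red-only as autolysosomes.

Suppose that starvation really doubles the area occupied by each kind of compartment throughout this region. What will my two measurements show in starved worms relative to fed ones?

The measurements will not reliably show the two doublings. The green-plus-red area will probably rise by much less than twofold and could look almost unchanged, while the red-only area may also be distorted.

The difficulty is that the anterior intestine is packed with gut granules, which are autofluorescent, lysosome-related organelles that look much like the spots I am scoring. Their broad emission passes through a standard GFP filter and, more weakly, an mCherry filter. A bright multicopy reporter might let me threshold them out, but LGG-1 tagged at its own locus is fairly dim, and the granules can rival it. Those above threshold in both channels will be scored as autophagosomes. Green granule light overlapping a true red-only spot will also move that autolysosome into the wrong class.

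This background could easily exceed the real autophagosome area. As a rough illustration, if true autophagosomes cover 1% of the region and granules cover 4%, a real doubling takes the measurement from 5% to 6%, which is only 1.2-fold. Having granules in both groups does not rescue the ratio, because the background is added to the signal. Starvation can also change the granules themselves, so I could not assume a constant offset or attribute even a modest rise to autophagy. Coding the images and repeating on three days would reproduce the same bias.

I should image untagged worms, fed and starved, at identical settings to see how much area passes my thresholds in each class. I can then separate granules from reporter by spectral unmixing, or mask them using their blue fluorescence under ultraviolet or violet excitation, checking that the untagged worms then score near zero. I will also score the pharynx separately, since it has no gut granules and both measurements there should come much closer to twofold.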